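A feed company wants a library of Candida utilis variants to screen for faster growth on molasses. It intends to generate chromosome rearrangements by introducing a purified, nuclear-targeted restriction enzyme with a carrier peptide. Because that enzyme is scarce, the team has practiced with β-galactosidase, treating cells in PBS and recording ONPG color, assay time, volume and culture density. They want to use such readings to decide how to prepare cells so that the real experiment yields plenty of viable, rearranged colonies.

A useful colony requires enzyme entry, nuclear cutting and survival. The reporter informs only the first, so begin with how its signal arises.

With excess ONPG, yellow product accumulates in proportion to time and active enzyme. Total enzyme equals the amount per cell multiplied by cell number, which scales with volume and density. Activity per cell is therefore proportional to OD420/(minutes × assay volume in mL × OD600), which a standard curve converts to an enzyme amount.

That quantity includes protein stuck outside. To isolate entry, treat with 1% trypsin in PBS for five minutes at 37°C, wash, lyse, and compare with a control lacking peptide. Assay free enzyme in each buffer to account for effects on catalysis.

Next, consider what raises entry while preserving survival. Removing the wall seems logical, but with Xfect even the 465 kDa reporter reaches similar levels in intact cells and spheroplasts. Entry thus stays about level while the cells become fragile, which can only put colony yield at risk. Buffer, above all, and growth phase do change entry: expect early-log cells in MES to give between two and three times the usual PBS activity. The procedure follows from this.

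1. Grow in YPD and collect before OD600 reaches 1.
2. Wash and suspend intact cells at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, omitting salt.
3. Combine cargo with Xfect for 30 minutes at room temperature. Use 4–5 µg of reporter to confirm loading, then titrate the restriction enzyme separately, taking roughly 50 µg as a reference.
4. Expose cells for about 60 minutes at 30°C.
5. Wash in PBS, recover in YPD for 30 minutes at 30°C, and plate.

Finally, internal protein may remain trapped in endosomes, and these conditions rest on a single strain. Count survivors and verify rearrangements at the enzyme's recognition sites before scaling up the library.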